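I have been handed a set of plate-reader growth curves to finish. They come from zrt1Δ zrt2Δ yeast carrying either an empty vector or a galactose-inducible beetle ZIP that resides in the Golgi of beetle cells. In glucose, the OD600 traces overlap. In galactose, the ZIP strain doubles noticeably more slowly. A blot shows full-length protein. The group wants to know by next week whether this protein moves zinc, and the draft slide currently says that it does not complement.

I should change that slide to "unresolved." A Golgi ZIP moves zinc from the lumen into the cytosol, and the resulting excess can apparently slow even a strain with poor uptake. These curves could therefore reflect an active protein.

My first impulse is to add zinc, but if sick cells get sicker, I may only have combined two unrelated stresses. Removing zinc tells me more, because that should relieve neither expression burden nor a depleted Golgi.

1. I will inoculate both strains at equal density into galactose medium with 20 µM TPEN or solvent alone, using independent transformants. TPEN enters cells, whereas EDTA mostly restricts external zinc. That dose is a starting point from agar, so I will lower it if the vector wells struggle.
2. I will fit the slope of ln(blank-corrected OD600) against time during exponential growth. The deciding comparison is the ZIP strain with TPEN against the same strain without it. Its own rate must rise, since inhibiting the vector would also bring the curves together.
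3. Spare wells will get 3 mM ZnCl₂, as less might reveal nothing. I will check cell-free wells for precipitate. Worsening would support a TPEN rescue, while improvement would suggest organelle depletion. If neither additive matters, the question stays open.
4. I will compare induced ZIP and vector cultures using a ZRT1 promoter-luciferase reporter, which dims as cytosolic zinc rises. I will also measure alkaline phosphatase, a proxy for secretory zinc, by p-nitrophenyl phosphate hydrolysis at 405 nm with equal lysate protein. Both should fall, although low phosphatase would not show that depletion limits growth.

With rescue alone, the slide can say "consistent with zinc transport into the cytosol." The pattern rests on one transporter and indirect readouts, TPEN binds other metals, and curves cannot locate the protein in yeast. Zinc add-back and a transport-dead mutant will be my next controls.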